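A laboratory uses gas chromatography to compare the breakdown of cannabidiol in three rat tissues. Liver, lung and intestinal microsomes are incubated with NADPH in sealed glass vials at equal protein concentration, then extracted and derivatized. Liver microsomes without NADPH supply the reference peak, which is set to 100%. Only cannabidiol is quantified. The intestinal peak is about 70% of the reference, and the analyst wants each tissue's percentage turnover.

**1. What is the best estimate of intestinal turnover?**

None can be given, even provisionally. A hydrophobic drug's non-metabolic loss may differ by tens of percentage points between preparations, despite glass vials and equal protein. Inactive intestinal microsomes could produce this peak, whichever instrument measures it. Report recovery relative to the amount added and leave the fraction metabolized undetermined. The same applies to lung.

**2. Which measurements would answer the question?**

Each tissue needs replicate vials with and without NADPH, sampled at zero and later times, alongside a microsome-free blank. Process all vials alike. Depletion is 100 × (C − T) / S, where C is parent in that tissue's control, T is parent with NADPH, and S is starting parent. When background or scatter approaches C − T, use calibrated metabolite formation over its linear period.

**3. Could one reference ever serve all three tissues?**

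It could once their recoveries without NADPH have been shown to agree. Existing evidence is too slight to predict that for cannabidiol.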